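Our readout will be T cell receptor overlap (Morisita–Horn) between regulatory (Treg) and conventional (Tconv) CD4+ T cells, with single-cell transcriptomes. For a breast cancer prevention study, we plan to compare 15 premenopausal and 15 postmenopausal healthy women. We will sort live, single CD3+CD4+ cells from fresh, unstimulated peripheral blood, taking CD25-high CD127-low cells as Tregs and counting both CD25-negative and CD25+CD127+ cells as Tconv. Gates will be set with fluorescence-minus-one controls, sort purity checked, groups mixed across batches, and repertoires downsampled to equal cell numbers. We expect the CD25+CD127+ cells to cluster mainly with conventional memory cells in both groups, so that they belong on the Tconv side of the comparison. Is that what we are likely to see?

Let's start with what CD25 marks besides Tregs. It appears on recently activated cells, but also at intermediate levels on many resting conventional memory cells. Those cells retain CD127, whereas both FOXP3 expression and recent strong activation tend to lower it. In unstimulated blood from healthy women, CD25+CD127+ therefore points mainly to conventional memory.

Could the gates change that? Fluorescence-minus-one controls define positivity, but not where CD25 becomes high, and some Tregs do express CD127. Suppose Tregs make up 7% of CD4 cells and a tenth fall into this gate. If the gate holds 10–20% of CD4 cells, they would contribute only about 4–7% of it. That allows a regulatory minority, but comes nowhere near reversing the majority.

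Then there are the antibodies themselves. Anti-CD3 can signal, and antibodies to CD25 or CD127 can interfere with cytokine binding. A routine stain and sort might induce some immediate-early transcripts, but there is no culture period in which to build a regulatory programme, and receptor sequences cannot change. Fresh blood also limits storage-related loss of CD127, while mixed batches keep handling effects from tracking menopause.

Might the two groups differ biologically? Age and hormones could shift memory frequencies and CD25 levels, so the size of this population may well differ. Changing its predominant identity would require Tregs to outnumber the memory cells in that gate, which on the estimate above means roughly a tenfold shift or more. That is implausible in healthy women.

The overlap measure is more sensitive, because Morisita–Horn weights expanded clones and a few misplaced Tregs could create apparent sharing. But you already have purity checks and a transcriptome for each cell, so you can see whether shared clones rest on regulatory-looking cells in the Tconv fraction. Equal cell numbers address unequal sampling depth. Dropping the CD25+CD127+ cells would introduce its own bias, removing genuine memory clones, possibly in different proportions in the two groups.

So yes, I would expect these cells to cluster mainly with conventional memory cells in both groups, perhaps with a small Treg-like fringe. Keep them on the Tconv side and go ahead as planned.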